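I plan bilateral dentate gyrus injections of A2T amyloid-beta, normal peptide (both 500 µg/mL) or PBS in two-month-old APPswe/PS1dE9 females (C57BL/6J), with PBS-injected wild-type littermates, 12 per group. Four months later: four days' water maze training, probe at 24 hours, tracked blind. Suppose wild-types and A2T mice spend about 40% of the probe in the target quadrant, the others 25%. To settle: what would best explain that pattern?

With four quadrants, 25% is chance, so I have two groups that favour the trained location and two that show no preference. Before calling that memory, I want to know what else separates them.

My first thought is that the maze needs sight and swimming, and either the transgenes or the surgery might impair those. Against wild-types alone, a transgene effect would not cancel. But the A2T mice carry the same transgenes as the two failing groups and perform normally, and every group is injected, including the successful wild-types. To create this pattern, a sensory or motor defect would have to be severe enough to abolish quadrant preference and also be corrected by A2T placed in the dentate gyrus. That seems unlikely. C57BL/6J lacks the rd1 retinal degeneration allele, these mice generally swim competently at six months, and modest slowing affects escape latency much more than quadrant share. Swim speed, floating and wall-hugging from the existing tracks would provide a check.

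Could the normal peptide simply be harmful, making A2T look good by comparison? That would matter if it were my only comparator, but A2T mice also outperform PBS-injected transgenics, so being less toxic is not enough. Conversely, normal peptide at the same concentration gives no benefit, which argues against a general response to injected amyloid-beta. Since both failing groups are at chance, however, I could not see any additional harm from it.

I think the best explanation is that a single A2T exposure protects against the spatial learning or memory deficit of these transgenic females, leaving probe performance at about wild-type level four months later. Given the injection at two months, I would call this prevention. The training curves would help distinguish better acquisition from better 24-hour retention, while any effect on plaques, tau or synapses would need tissue measurements.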